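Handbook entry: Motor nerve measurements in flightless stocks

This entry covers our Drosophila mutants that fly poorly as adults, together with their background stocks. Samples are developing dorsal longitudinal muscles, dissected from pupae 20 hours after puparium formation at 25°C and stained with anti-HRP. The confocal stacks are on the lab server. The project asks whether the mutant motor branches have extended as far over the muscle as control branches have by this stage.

Use ordinary HRP tracing for this project. Length becomes misleading when it stands in for synaptic health in aging adults, whose arbors can persist or grow while boutons lose Synapsin and dPak. These samples are early pupae, in which mature boutons have yet to form, and the question concerns outgrowth itself. A membrane label measures that directly.

1. Confirm the staging of each pupa, because branches change quickly and a timing error can resemble a growth defect.
2. Use the same muscle region and imaging depth throughout, because a larger volume contains more neurite.
3. Code the files before tracing, so that knowledge of genotype cannot influence decisions about faint branches.
4. Trace the HRP signal and sum its length in µm for each animal, since the animal is the independent replicate.
5. Compare each mutant with its own background using a two-sided test, because stocks differ and outgrowth can be reduced or excessive.

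Report shorter arbors as reduced outgrowth at this stage. That conclusion needs no scoring of synaptic markers.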